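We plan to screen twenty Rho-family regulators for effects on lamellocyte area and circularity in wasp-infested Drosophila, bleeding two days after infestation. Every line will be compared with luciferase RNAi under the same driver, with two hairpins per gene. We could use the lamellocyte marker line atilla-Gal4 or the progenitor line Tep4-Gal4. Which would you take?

The two stocks' genetic backgrounds might seem a problem, but your driver-matched controls take care of that.

The important distinction is between marking a cell and emptying it of a protein. A marker need only appear once the cell has its identity. Depletion takes time, so it probably benefits from a head start. With atilla-Gal4, silencing begins during a differentiation lasting only about two days, and real regulators could slip through as negatives.

Take Tep4-Gal4. Its label undersells it, because it is active in lamellocytes as well as progenitors, and more strongly there than atilla-Gal4. That ranking rests on reporter brightness, but Tep4-Gal4 does deplete protein in lamellocytes while sparing neighbouring plasmatocytes.

Include frl, Rac2 or Cdc42 RNAi in each batch and look for stellate cells. Skip WAVE and Arp2/3 as controls, because lamellocytes keep their normal appearance without them. Stain for targets where you can before believing a negative, and if a hairpin lowers lamellocyte numbers, retest it with the later driver.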